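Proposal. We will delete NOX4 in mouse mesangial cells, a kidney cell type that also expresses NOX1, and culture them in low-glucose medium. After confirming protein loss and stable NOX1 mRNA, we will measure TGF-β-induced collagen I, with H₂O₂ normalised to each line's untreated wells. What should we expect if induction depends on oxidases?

Review. You disable one component and score an endpoint that a relative might also support. Such designs can make a working pathway seem dispensable. Bacteria without their transferrin receptor, for instance, can still grow on that iron-carrying protein, probably because another transporter collects iron that it sheds.

Collagen is your equivalent of growth, and NOX1 your possible second transporter. You could see normal induction even with complete oxidase dependence, and reject a correct hypothesis.

Hepatic stellate cells lacking NOX4 can lose the stimulated H₂O₂ rise but run a higher baseline through NOX1. Their NOX1 expression is unchanged, while the common subunit p22phox increases. This isn't seen consistently across laboratories, and I can only suspect it in kidney cells. Please check by comparing all four H₂O₂ rates per milligram of protein per hour, and by blotting for p22phox and NOX1's other partners. Then transfect the knockout with NOX1 siRNA. Compensation predicts that peroxide and collagen induction will drop together.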